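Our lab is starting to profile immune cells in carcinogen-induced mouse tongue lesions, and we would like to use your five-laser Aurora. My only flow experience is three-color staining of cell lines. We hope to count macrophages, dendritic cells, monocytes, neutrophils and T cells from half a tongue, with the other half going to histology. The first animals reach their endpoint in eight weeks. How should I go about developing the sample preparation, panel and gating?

I would spend three weeks on digestion, two on the panel and one on a full rehearsal, leaving two spare. Book time with the core now and practice on surplus tongues, ideally including a lesion, because cell recovery will be the hardest part.

Perfuse with PBS, split the tongue lengthwise so that histology retains representative lesion, and weigh the flow half. Mince finely and shake in 2 mL RPMI with 2% serum, 1 to 2 mg/mL collagenase IV and 0.1 mg/mL DNase I at 37°C. Compare 30, 45 and 60 minutes, choosing by live CD45+ cells per milligram. Stop with cold buffer containing EDTA and filter at 70 µm. If yields are poor, try Liberase TL. To release intraepithelial dendritic cells, also test 1 mg/mL trypsin with 2.4 mg/mL collagenase IV and DNase I in PBS for 45 minutes. Digest some spleen alongside and compare it with undigested spleen to reveal epitope loss.

A manageable panel is a fixable viability dye, CD45, CD11b, Ly6G, Ly6C, CD64, F4/80, CD11c, MHCII, EpCAM, Siglec-F and CD3. Have the core check fluorophore choices, giving CD64 a bright one, and titrate each antibody. Stain for viability in protein-free PBS, block Fc receptors, then add antibodies for 30 minutes at 4°C. The Aurora needs single-stain references and unstained digested tongue for autofluorescence extraction, from both normal and lesioned tissue. Include fluorescence-minus-one controls for CD64, CD11c and F4/80.

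Gate live CD45+ singlets, then take Ly6G+ CD11b+ neutrophils and exclude Siglec-F+ eosinophils. Next take Langerin+ dendritic cells as CD11c+ MHCII+ EpCAM+, because in the tongue they are CD64-high and could be miscounted as macrophages. Markers may shift in lesions, so confirm this gate once with intracellular Langerin. From the remainder, identify CD11b+ Ly6C-high monocytes, CD64+ F4/80+ macrophages, other dendritic cells (provisionally CD64-negative CD11c+ MHCII-high) and CD3+ T cells. Monocytes blend into macrophages in inflamed tissue, so fix that boundary before comparing groups.

Add counting beads and report cells per milligram, since a neutrophil influx lowers every other percentage. Skip density gradients, which lose scarce cells, and acquire nearly the whole sample. If the rehearsal gives fewer than about 100 dendritic cell events, pool halves within groups or count them on sections. On study days, process controls and treated mice together.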